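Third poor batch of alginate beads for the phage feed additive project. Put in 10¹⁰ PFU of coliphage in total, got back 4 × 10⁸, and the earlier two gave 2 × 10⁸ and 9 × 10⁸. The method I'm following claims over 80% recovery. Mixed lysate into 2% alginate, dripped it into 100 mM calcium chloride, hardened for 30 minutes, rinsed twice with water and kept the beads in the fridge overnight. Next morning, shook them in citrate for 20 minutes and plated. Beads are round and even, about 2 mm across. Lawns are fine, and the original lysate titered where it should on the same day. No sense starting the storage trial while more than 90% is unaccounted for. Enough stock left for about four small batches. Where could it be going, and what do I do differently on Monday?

My first suspect is incomplete release, since 20 minutes is short for 2 mm beads and phage in leftover gel won't be counted properly. Crush them and shake in at least ten volumes of 50 to 100 mM sodium citrate, at about pH 7.5, until no fragments remain. Check that pH, because acidic citrate can kill phage.

Next is leakage into the bath and rinses, which shorter hardening and a smaller bath would reduce. Third is inactivation, either from water rinses and overnight storage or from citrate stripping the divalent ions some phages need. For that, rinse and store in SM with about 10 mM calcium chloride, and dilute into SM as soon as the beads dissolve.

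On Monday, make one small batch as before and account for every fraction. Titer the alginate mix, bath and rinses, recording volumes to get total PFU, and weigh what stays in the syringe. Dissolve half the beads immediately and half next morning, sampling at 20, 60 and 120 minutes. Alongside, hold a little diluted lysate in the citrate and in the calcium chloride.

Rising counts mean slow release, phage in the bath means leakage, and a drop in the mix, overnight half or either control identifies the damaging step. That leaves three batches to fix it and confirm.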